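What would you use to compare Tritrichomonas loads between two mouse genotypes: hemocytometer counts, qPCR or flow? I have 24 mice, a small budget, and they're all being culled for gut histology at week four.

I'd use hemocytometer counts on cecal contents. You'll have the ceca in hand anyway, the counts cost almost nothing, and Tritrichomonas is abundant and easy to recognize when fresh.

1. Cull at a consistent time of day, alternating genotypes, in batches small enough to count within about an hour.
2. Take the histology tissue first. Then weigh the total cecal contents, mix them, and put about 50 mg into a preweighed tube. Freeze another weighed aliquot.
3. Suspend the sample in 1 mL of room temperature PBS. Dilute further, starting at 1:10, to get roughly 30 to 100 protists per large square.
4. Mix just before loading, because they settle quickly. Count both chambers blind to genotype, using phase contrast at 200x or 400x and aiming for at least 200 cells. Look for pear-shaped cells with jerky movement and an undulating membrane.
5. Multiply the mean per large square by 10,000, the dilution factor and the suspension volume in mL, then divide by the sample weight in grams. Report the load per cecum too, in case cecal size differs.
6. Compare log-transformed loads, accounting for cage. Cagemates share protists, so you want several cages per genotype, or cohoused littermates.

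A 28S qPCR on the frozen aliquots is the fallback if loads are too low to count or you need to confirm a negative. It's also the better choice if nobody can count on cull day, or you want a time course from stool, though you'll pay for extractions and need a standard curve. Stool shows large changes but can miss a drop in the cecum, so base the genotype comparison on cecal contents either way. I'd skip flow unless you already have validated gates or want to sort, because gut debris makes it hard to set up for just 24 samples.

Practice on one spare colonized mouse or a fresh pellet beforehand, so you can recognize the cells and have a feel for the dilution.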